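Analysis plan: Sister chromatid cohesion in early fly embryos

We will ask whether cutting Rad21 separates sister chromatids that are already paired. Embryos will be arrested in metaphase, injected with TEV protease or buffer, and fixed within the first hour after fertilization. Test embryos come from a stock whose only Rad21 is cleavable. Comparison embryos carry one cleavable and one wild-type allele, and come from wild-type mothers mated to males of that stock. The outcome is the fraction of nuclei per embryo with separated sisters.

The usual first choice is to take the protease-injected heterozygotes as negative controls, and that choice is sound here.

It can fail when heterozygotes incorporate engineered subunits into a structure and then have them destroyed. With cohesin, this can produce around half the full phenotype despite a wild-type allele, although results vary among labs and need checking in each system. Our comparison embryos, however, receive the cleavable allele from their fathers. During the first hour they rely on maternally supplied Rad21, and their mothers are wild type. Their chromosomes therefore hold no Rad21 that TEV can cut.

We will proceed with the ordinary comparison.

1. We will inject both kinds of embryo in the same sessions, using one protease batch and the same interval before fixation.
2. We will confirm age from nuclear counts and exclude unfertilized, damaged or overage embryos before genotypes are revealed.
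3. A scorer working from coded images will record the fraction of nuclei with separated sisters. We will aim for about 30 embryos per group, with each embryo counting as one observation.
4. The primary analysis will compare protease-injected test embryos with protease-injected heterozygotes by a two-sided Mann-Whitney test.
5. Buffer-injected test embryos will show whether the engineered protein supports normal cohesion when left intact.
6. We will compare protease and buffer injections in the heterozygotes as the routine check that the enzyme preparation has no effect of its own.
7. We will report the difference in medians between the primary groups, with a bootstrap confidence interval.

That difference will be read directly as the effect of Rad21 cleavage, with the heterozygotes serving as the negative control.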